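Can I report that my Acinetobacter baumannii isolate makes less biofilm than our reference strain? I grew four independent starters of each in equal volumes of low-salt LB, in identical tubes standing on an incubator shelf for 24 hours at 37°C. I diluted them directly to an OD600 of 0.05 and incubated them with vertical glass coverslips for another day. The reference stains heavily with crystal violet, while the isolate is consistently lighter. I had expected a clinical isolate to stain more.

Yes, that reading is sound. Weak staining can mislead when a starter has been shaken, because shaken starters give much less biofilm than static ones even after their densities are matched. Yours all stood on a shelf for the same time, so that explanation does not apply. Subtract the blanks, treat each independent culture as one replicate, and report the difference with its confidence interval. Describe it as less stained biomass on glass after 24 hours at 37°C. Strains vary widely, and a reference strain can certainly outproduce a clinical isolate.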